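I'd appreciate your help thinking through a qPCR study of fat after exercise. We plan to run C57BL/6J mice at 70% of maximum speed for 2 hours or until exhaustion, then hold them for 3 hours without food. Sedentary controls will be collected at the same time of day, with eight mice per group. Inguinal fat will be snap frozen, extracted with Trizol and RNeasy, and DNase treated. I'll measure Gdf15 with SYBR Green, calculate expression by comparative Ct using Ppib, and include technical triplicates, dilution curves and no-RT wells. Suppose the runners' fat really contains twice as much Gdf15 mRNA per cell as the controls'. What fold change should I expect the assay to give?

I start from what comparative Ct measures, which is Gdf15 relative to Ppib. If Gdf15 doubles per cell and Ppib holds steady, Gdf15 crosses threshold about one cycle earlier after normalisation. Differences in RNA yield or tissue lipid content should largely cancel.

My first question is whether Ppib itself moves. It would have to double to erase the result, whereas a 20% rise would give about 1.7-fold and a 20% fall about 2.5-fold. Ppib encodes an abundant housekeeping protein of the endoplasmic reticulum, and I see no strong reason for its mRNA to change greatly within about five hours of starting a run. Nor would I expect that interval to remodel the depot's cell population enough to matter, provided the inguinal lymph node is handled consistently.

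Next I wonder about Gdf15 being scarce in resting fat. If primer dimers or genomic DNA contributed as much signal as the control transcript, a true doubling would look like roughly 1.5-fold. But DNase treatment and no-RT wells address DNA, and the dilution curves, together with the usual melt curve, will show whether the samples lie in a specific, linear range. Imperfect efficiency matters little over so small a difference: at 90% efficiency, a doubling shifts Ct by about 1.08 cycles and is reported as about 2.1-fold.

Finally, I would remove the controls' food over the same period, so that the change can be attributed to running. That concerns the cause of the doubling, though, and would not alter how accurately it is measured.

I would expect the assay to give about twofold, corresponding to a ΔΔCt near −1 for runners relative to controls, with ordinary scatter between mice.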